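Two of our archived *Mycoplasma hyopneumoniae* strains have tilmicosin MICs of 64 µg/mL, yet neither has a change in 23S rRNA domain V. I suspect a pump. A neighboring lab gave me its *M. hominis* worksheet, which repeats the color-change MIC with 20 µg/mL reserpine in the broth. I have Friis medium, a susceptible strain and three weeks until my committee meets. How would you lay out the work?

A quick run from that worksheet could credit a pump with an MIC drop caused by poor growth. Reserpine at 20 µg/mL inhibits *M. hyopneumoniae* on its own, delaying the acid production you score. Even 10 µg/mL cannot be presumed safe.

Use 5 µg/mL, which can spare growth while still cutting macrolide MICs several hundredfold. Dilute 1 mg/mL reserpine in DMSO 1:100 in medium, and put 100 µL in each 200 µL well. Give the comparison series the same 0.5% DMSO, and give every strain reserpine-only and solvent-only wells.

Support for this dose is narrow, so verify it in parallel to meet your deadline. Expose roughly 10⁶ CFU/mL to 0, 5, 10 and 20 µg/mL with matched solvent and no tilmicosin. Accept the highest dose that turns together with the control, going lower if all lag. Confirm that daily counts on drug-free agar overlap through 96 hours.

Once your dose passes, divide the untreated MIC by the reserpine MIC. A repeatable drop of fourfold or more supports efflux, although a flat result cannot rule it out.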